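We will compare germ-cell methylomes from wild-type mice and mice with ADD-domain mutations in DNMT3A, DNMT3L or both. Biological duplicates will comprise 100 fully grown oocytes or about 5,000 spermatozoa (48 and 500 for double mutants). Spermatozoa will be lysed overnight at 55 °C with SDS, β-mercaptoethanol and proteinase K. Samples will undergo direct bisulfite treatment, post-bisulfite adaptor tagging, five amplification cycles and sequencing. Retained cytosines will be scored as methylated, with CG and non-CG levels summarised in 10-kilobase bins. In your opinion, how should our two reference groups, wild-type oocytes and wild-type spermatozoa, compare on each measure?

I start from what is actually counted: any cytosine that survives bisulfite. That includes methylcytosine, hydroxymethylcytosine, which should be minor here, and unconverted cytosine. Protamine-packed sperm DNA could resist conversion, but overnight SDS, reductant and proteinase K should remove that protection.

If neither cell type had non-CG methylation, I would see a fairly flat floor of roughly 0.5–1%. Erasing the expected difference would take several percent conversion failure specifically in sperm, which is unlikely after this lysis. Real oocyte signal should favour CA and track CG-methylated domains, and an unmethylated lambda spike would estimate the chemical floor.

Could cumulus cells distort the oocyte result? They would raise CG and dilute non-CG methylation, but properly denuded oocytes should carry far too few to alter either ranking.

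I therefore expect opposite rankings on the two measures. CG methylation should be higher in sperm, roughly 80–90% with most bins high, against roughly 35–40% in oocytes, whose bins split into methylated transcribed domains and poorly methylated regions. Non-CG methylation should be higher in oocytes, roughly 3–5%, because it accumulates without replication. Sperm should sit near background, around 1% or less, because cell divisions have diluted the non-CG marks acquired in prospermatogonia.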